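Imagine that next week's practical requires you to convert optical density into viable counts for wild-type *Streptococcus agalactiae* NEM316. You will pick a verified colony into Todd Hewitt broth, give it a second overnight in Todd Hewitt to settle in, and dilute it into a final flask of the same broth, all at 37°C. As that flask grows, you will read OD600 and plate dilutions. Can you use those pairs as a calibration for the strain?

A calibration describes the population you actually sampled, so its culture history matters. With NEM316, a few nights of settling in can change that population when they are spent in a glucose and pyruvate defined medium with 0.5 mM potassium. There, mutants of *fabT*, which encodes the repressor of fatty acid synthesis, become enriched within three cultures.

Now look at what is in our flasks. We have three cultures, and every one is in Todd Hewitt. The enrichment is not seen over that many passages in this broth, so we can go straight to the ordinary calculation.

For each sample, choose a plate with roughly 30 to 300 colonies. Divide the count by the volume plated in millilitres, and multiply by the fold dilution. That gives you colony-forming units per millilitre. Plot those values against blank-corrected OD600, using exponential-phase samples within the linear range of your spectrophotometer. Fit a line, and use it as your conversion for NEM316 growing exponentially in Todd Hewitt.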